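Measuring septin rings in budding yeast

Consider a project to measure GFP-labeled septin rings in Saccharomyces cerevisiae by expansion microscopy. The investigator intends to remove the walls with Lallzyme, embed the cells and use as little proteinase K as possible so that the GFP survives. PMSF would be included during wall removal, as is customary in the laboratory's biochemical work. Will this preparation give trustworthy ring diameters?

Ring diameters are meaningful only if cells expand evenly, and the customary inhibitor puts that at risk. Fission yeast given just 3 U/ml proteinase K expand incompletely and irregularly when PMSF is present with Lallzyme, presumably because the mixture's weak protease shares the work of digestion. For another species, the two treatments should be calibrated as a pair.

Begin with uninhibited Lallzyme for two hours at 30°C, at a concentration established for the lot. Embed portions of one fixed batch and digest for 30 minutes at 37°C with 3 U/ml proteinase K and with higher doses, in buffer containing 0.2% Triton. Base the units on tyrosine release from casein. Compare shape, expansion factor and GFP retention, and repeat the titration whenever wall treatment changes.

Seek extra brightness by withholding detergent before wall removal and, once digestion is optimized, adding 0.05% fresh glutathione at gelation, checking the benefit for this fusion. For the septin project, omit PMSF and measure rings in the brightest preparation that expands uniformly.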